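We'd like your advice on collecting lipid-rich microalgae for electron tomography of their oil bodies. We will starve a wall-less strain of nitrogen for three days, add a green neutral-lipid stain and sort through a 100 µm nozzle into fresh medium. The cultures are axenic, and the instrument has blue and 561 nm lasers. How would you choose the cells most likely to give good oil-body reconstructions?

People often worry about bacteria clinging to algae and distorting the signals, but your cultures are axenic. The harder problem is that you need well-preserved structures and must choose them by how much light they return. The largest readings on such a measure needn't come from the best specimens, since damaged ones can give large readings and retain their fluorescence.

You would naturally take the greenest, most granular algae. With hypertrophied stellate cells from mouse liver, that choice yields mostly opaque cells in which separate droplets can't be seen, possibly as a result of sorting injury. Algae are very different, and I don't know that they will follow suit. If they do, you could waste days of tomography, or describe disrupted oil bodies as a starvation response.

For stellate cells, one puts an upper bound on side scatter and keeps the medium band, of which only around half is intact. Find out whether you need that bound before preparing grids. Spread the green-bright cloud along a linear scatter axis, preferably using 561 nm, and collect medium and high samples. Examine 100–200 cells from each for sharply bounded oil bodies. If the high sample is worse, draw the bound where the deterioration begins, and scale up the medium collection by its measured intact fraction.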